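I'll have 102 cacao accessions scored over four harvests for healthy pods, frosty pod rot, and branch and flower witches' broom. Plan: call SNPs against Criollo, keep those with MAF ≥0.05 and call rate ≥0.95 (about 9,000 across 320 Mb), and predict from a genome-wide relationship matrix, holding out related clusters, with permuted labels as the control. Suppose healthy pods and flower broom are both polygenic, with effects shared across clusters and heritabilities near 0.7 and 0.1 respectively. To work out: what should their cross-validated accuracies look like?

Heritability helps you twice, because it improves both the training information and the phenotypes against which predictions are checked. As a rough guide, accuracy for genetic value is the square root of Nh²/(Nh² + Me), where Me is the effective number of independent segments. With about 80 training accessions and an assumed Me of 100–300, that gives 0.4–0.6 for healthy pods and 0.15–0.3 for flower broom. If your heritabilities apply to accession means, correlations with observed phenotypes would be about 0.35–0.5 and 0.05–0.1. Holding out clusters lowers these, although shared effects preserve some transfer.

Accessions distant from Criollo may map less well, and sequence absent from it supplies no markers. That error need not cancel between traits merely because they share a matrix. To reverse the order, however, it would have to hide most of the genetic signal for healthy pods while sparing flower broom. With polygenic traits and a common, well-called SNP roughly every 36 kb, that is implausible. Another reference should give very similar relationships and the same ranking.

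Held-out clusters can also differ from training sets in their means. Pooling predictions across folds can then create a negative correlation for a weak trait, because removing a high-scoring cluster lowers the training mean. Freely permuted labels erase cluster differences and won't fully reproduce this. Calculating correlations within held-out clusters and permuting within clusters handles it, and it is unlikely to overturn so large a heritability gap.

Expect healthy pods to predict better, with a correlation to phenotypes of roughly 0.2–0.4, probably above the permutation null. Flower broom should sit around 0–0.1, sometimes negative and probably indistinguishable from the null. Each estimate carries sampling error of about 0.1, so the order is more dependable than the size of the gap. A null result for flower broom would be expected at this sample size, even though it has a genetic component.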